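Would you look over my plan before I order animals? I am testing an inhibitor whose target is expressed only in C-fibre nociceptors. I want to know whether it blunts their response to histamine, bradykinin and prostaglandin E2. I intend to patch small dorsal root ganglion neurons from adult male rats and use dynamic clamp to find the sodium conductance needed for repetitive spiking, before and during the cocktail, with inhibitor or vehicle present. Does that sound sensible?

Yes. Picking small neurons is a poor choice when you simply want a strong inflammatory shift in any afferent. Their conductance threshold falls by a third or less, compared with about half to two-thirds in medium–large cells. Your target, however, is confined to C-fibre nociceptors. A bigger response in putative A-fibre neurons could not tell you whether the inhibitor works in the cells that carry it.

Assign transiently spiking small cells to inhibitor or vehicle. From −65 mV, find rheobase to the nearest 50 pA with half-second steps. Increase the virtual NaV1.3-like conductance until a two-second step at rheobase produces four or more spikes, then normalise to capacitance. Add 10 µM of each mediator and repeat, correcting the voltage and finding rheobase anew.

For each neuron, subtract the threshold in the cocktail from the starting threshold, including any that reach zero. Compare these differences between inhibitor and vehicle. Base your sample size on the modest shift expected in this class, and proceed with small neurons as you planned.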